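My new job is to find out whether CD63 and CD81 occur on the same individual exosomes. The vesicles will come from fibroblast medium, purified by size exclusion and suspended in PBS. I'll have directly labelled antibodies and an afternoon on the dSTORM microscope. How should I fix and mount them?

I'd be treating mobile particles chemically, then assuming that each object was originally one particle. Preservation can shift things: resin-embedded muscle yields orderly X-ray peaks, but from a shrunken filament lattice. If my vesicles were drawn together, I'd overestimate marker sharing.

Formaldehyde does clump suspended nerve terminals, even when brief, cold and quenched, probably because it stays reactive. The crosslinker EGS doesn't visibly do so. For exosomes, that's only a lead.

I'll pilot 2–2.5 mM EGS for ten minutes, quench with 50 mM glycine, and test attachment to positively charged glass without spinning. Unfixed terminals also aggregate, so I'll avoid pelleting and delays. Before scoring colocalization, I'll mix separately dyed aliquots and process them with and without fixative. Two-colour objects should be scarce in both.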